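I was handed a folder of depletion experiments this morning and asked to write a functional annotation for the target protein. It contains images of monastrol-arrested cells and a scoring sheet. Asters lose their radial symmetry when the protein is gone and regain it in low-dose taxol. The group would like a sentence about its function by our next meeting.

My first thought is "restrains growth", but removing something that builds microtubules can leave this same picture, rescue included. For now I'll write "involved in spindle microtubule dynamics, direction undetermined". To go further, I need to chill and rewarm depleted and control cells, following spindle volume from time zero, and see whether purified protein increases or decreases tubulin assembly. I'll commit when those agree. Support for my worry is thin, and other groups' findings vary, so I must check whether it applies here before assuming either role.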